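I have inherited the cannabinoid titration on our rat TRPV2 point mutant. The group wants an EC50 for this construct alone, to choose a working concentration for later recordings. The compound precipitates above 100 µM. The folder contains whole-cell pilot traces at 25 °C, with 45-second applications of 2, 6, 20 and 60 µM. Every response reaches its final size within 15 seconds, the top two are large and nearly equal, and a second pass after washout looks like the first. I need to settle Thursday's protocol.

My first question is whether the end of each application represents steady state. With a weak cannabinoid on rat TRPV2 it may not, because even sensitized channels can take many minutes to respond fully at room temperature. If I saw that, I would consider priming once to about 60 °C without agonist and titrating at 42 °C, after checking this mutant's heat threshold.

These traces, however, finish rising within 15 seconds at every concentration, and the repeat pass agrees. I already have steady-state responses. Heating would only strain the seals and might introduce a standing current in this construct.

I will therefore stay at 25 °C with 45-second steps. After a quiet baseline, I will give 0.2, 0.6, 2, 6, 20 and 60 µM, watching that the new low steps also flatten. For each, I will average the final five seconds and subtract the baseline. Then I will fit I = Imax/[1 + (EC50/c)^h] against concentration c, leaving the Hill coefficient h free and keeping each voltage separate. Solvent-only applications and untransfected cells will serve as my controls.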